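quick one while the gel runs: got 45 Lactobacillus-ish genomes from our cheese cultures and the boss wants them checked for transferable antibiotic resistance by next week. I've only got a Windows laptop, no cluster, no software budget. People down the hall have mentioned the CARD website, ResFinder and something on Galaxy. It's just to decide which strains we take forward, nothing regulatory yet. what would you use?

I'd use Galaxy, since it's free, runs in your browser and handles all 45 as a batch. Make an account at usegalaxy.eu, upload the assemblies as a collection, and run ABRicate with the ResFinder database at 80% identity and 60% coverage, then ABRicate Summary for one table. If you only have reads, assemble them with Shovill first. Check that your boss is happy with the genomes going on a public server.

The ResFinder website is good for confirming a few hits. CARD casts a wider net, but includes intrinsic genes that muddy this question. If you use it, include Loose hits, since a real gene with a few substitutions can just miss the Strict cutoff. Most Loose hits are noise, so start by filtering all hits to at least 80% identity and near full length.

The likeliest finds are tet(M), tet(W), tet(S) and erm(B). Set aside strains with a full-length match above about 90% identity, and BLAST weaker or partial hits. If a favourite strain is positive, annotate it with Bakta and look for plasmid or transposon genes nearby, though finding none in a draft assembly doesn't rule out transfer. Vancomycin resistance is intrinsic in many lactobacilli and no reason to drop them.

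For the shortlist, run broth microdilution MICs against the EFSA cut-offs, because databases only find known genes. Save the database versions and dates for any regulatory work later.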